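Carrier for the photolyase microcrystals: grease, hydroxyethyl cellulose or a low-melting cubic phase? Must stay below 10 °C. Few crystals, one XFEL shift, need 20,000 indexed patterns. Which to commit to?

Commit to hydroxyethyl cellulose (HEC). It extrudes cold, has low background and generally suits soluble proteins. Grease scatters more and stiffens when chilled, while a cubic phase is sensitive to both precipitant and temperature.

1. Prepare about 20% (w/v) HEC in mother liquor and let it hydrate for a day or two. Spin out bubbles.
2. Test blank medium, diluted as your sample will be, at the working temperature in the actual injector. Prefer a helium atmosphere, since aqueous gels can freeze in vacuum.
3. Gently mix one part concentrated slurry with three or four parts gel in chilled coupled syringes, aiming for roughly 10⁷ crystals/mL. Try a few microlitres first and check survival after several hours, ideally by diffraction.
4. Start with a 75 µm nozzle at 0.3 to 0.4 µL/min for 30 Hz. If 10% of shots index, 20,000 patterns take about two hours and 40 µL. Budget double, and considerably more for pump-probe work, which needs faster flow.
5. Mix only 10 to 20 µL at a time so one bad load cannot cost the shift. Use red light if the flavin state matters.

Bring grease as the fallback if the crystals dissolve or high salt stops HEC from gelling. Use the cubic phase only if you must run in vacuum and HEC fails there.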